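A fly larva short of moulting hormone may shed its skin once when fed extra cholesterol, then remain small and stuck. Residual enzymes probably make just enough hormone for that step. Scoring the single moult as a cure illustrates a general error, in which clearing the first hurdle stands for finishing the course.

**Exercise.**

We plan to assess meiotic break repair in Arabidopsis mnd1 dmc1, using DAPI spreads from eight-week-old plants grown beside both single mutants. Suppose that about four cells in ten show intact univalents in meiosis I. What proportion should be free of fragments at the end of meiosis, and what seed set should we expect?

**Solution.** Carrying an early success rate forward assumes that later steps expose no new failures, so it gives an optimistic forecast when they are more exacting. Looking whole in meiosis I is the single moult, and enduring sister separation is the rest of development. Answering "four in ten" would overstate repair.

The analogy cannot supply the number, but in this mutant almost no cells finish unfragmented, and seed set resembles mnd1. Univalents hide damage, probably because cohesion keeps the pieces together until anaphase II. Judge repair in about 50 cells per genotype at anaphase II to early telophase II, from several plants. Also count seeds per silique, which full rescue would raise towards the low dmc1 level.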